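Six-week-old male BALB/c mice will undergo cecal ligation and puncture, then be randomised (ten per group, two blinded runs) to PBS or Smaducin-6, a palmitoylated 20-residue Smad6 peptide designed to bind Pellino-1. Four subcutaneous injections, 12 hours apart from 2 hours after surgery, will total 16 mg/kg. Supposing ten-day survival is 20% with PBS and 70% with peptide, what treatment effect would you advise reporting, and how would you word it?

If this result later proved misleading despite sound randomisation and blinding, where would I look? The step that PBS cannot check is the attribution to sequence. A palmitoylated peptide might aggregate, bind bacterial products or stimulate innate cells, and so alter survival without engaging Pellino-1.

How large would that effect have to be? It would need to rescue about half the animals from an otherwise mostly lethal polymicrobial infection. Each injection is 4 mg/kg, or roughly 80 micrograms per mouse, containing under 10 micrograms of palmitate, which is trivial beside the circulating fatty acid supply. The intact amphiphile could be more active, but a single palmitoyl chain does not reproduce the lipidated cysteine structure of potent TLR2 agonists. Dosing also begins after the insult and away from the peritoneum, making preconditioning or direct killing of bacteria at the source unlikely. I doubt that generic chemistry would explain so much protection. Even if it contributed, the survival benefit would still be caused by giving this compound. A palmitoylated scrambled peptide would be needed to claim sequence specificity, but not to estimate the effect against vehicle.

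I would therefore report an absolute survival gain of 50 percentage points. Assuming ten mice per group in each run, I would write: "Smaducin-6, started two hours after cecal ligation and puncture (16 mg/kg in total), increased ten-day survival from 20% (4/20) with PBS to 70% (14/20), a difference of 50 percentage points (95% confidence interval approximately 19 to 70)." I would add Kaplan–Meier curves and a log-rank test stratified by run, and describe Pellino-1 binding as the intended mechanism.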